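Dear student,

Pure water from an unwashed glass vial can appear to contain arginine. In anion-exchange chromatography, something probably shed by the glass emerges at nearly the same moment and is counted as the amino acid. A detector cannot distinguish contributors that arrive together, which brings me to your plan.

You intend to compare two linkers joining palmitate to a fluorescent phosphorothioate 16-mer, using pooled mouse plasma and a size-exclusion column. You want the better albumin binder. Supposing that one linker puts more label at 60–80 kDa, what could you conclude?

You too would be naming a signal by its arrival time, so anything arriving alongside would swell it. Albumin is your arginine, and similarly sized proteins are your vial peak, except that they belong to the sample and changing containers won't remove them. You could conclude that more label travels at that size, but might reward the wrong linker.

Such a conjugate can remain at 60–80 kDa in plasma with no albumin at all, instead of moving to lipoproteins. Histidine-rich glycoprotein, scarce but a tight binder of the oligonucleotide itself, is a plausible carrier.

Measure dissociation constants for both conjugates and the unconjugated oligonucleotide against that protein, albumin, transferrin and lipoproteins. Rank carriers by concentration divided by that constant, then test the ranking by depletion and add-back before crediting albumin.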